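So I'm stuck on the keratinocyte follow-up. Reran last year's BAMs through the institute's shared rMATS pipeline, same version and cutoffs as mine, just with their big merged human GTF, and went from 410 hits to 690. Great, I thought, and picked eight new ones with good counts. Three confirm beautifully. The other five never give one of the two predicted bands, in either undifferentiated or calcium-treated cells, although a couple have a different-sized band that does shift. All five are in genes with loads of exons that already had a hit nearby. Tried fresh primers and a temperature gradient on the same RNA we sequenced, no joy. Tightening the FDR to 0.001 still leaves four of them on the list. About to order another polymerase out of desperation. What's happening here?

Most likely the merged GTF is describing real splicing changes with the wrong exon combinations. rMATS builds events from the annotation, so isoforms your keratinocytes never make still get tested. It also sums the two inclusion junctions, so an event can have good counts when one junction has none. Your five are probably borrowing reads from the nearby hits, which would explain the differently sized bands. A tighter FDR won't clear them, because it tests whether counts change without establishing that both forms exist. Don't order the polymerase.

Open the five as sashimi plots in IGV, alongside the three that worked, pooling both conditions. Check all three predicted junctions at their exact coordinates, and compare them with the neighbouring hit. I'd expect one to be empty, with the changing junction shared between events. If all three are supported, the exon may usually travel with other exons, making the real product longer than predicted. Sanger sequence the shifting bands to settle what is being made, then redesign primers in exons that the reads support.

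For the full list, match the two runs by coordinates, allowing inclusion and skipping labels to swap, and check calls unique to the merged GTF first. Require about ten reads on each junction in the condition where that form is commoner, and collapse events sharing junctions into one. Recent rMATS versions give separate junction counts with --individual-counts. Your original GTF is a sound fallback, plus new events, since your three confirmations show that some are real. Apply the same checks to both lists and report the unsupported fraction of each. For tangled genes, LeafCutter or MAJIQ handles overlapping junctions better, though their calls need checking too.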